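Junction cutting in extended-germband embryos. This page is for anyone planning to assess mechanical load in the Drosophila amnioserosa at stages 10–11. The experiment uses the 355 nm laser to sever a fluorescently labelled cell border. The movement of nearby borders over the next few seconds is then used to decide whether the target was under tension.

Many amnioserosa nuclei extend beneath neighbouring cells, so a well-aimed border cut can also cut a nucleus. Nearby junctions usually move inward, and the occasional outward response goes with such a hit. Our rule rests on that observed pairing, which has not come from a controlled comparison.

1. Use Histone-RFP together with DE-cad-GFP. With junctions alone, outward movement after a nuclear hit looks like ordinary recoil.
2. Acquire z-stacks at 0.3 µm steps, because damage can extend above and below the focal plane.
3. Record whether every cut strikes a nucleus, since this determines whether the junction can be interpreted.
4. Compare projections from 0.8 s before and 4.8 s after cutting, because the response develops within about five seconds.
5. Image uncut tissue to reveal drift, and make germband cuts to provide an example of true recoil.
6. Keep nuclear hits out of the tension count, because they are not clean junction readouts. Enter an outward response as evidence of tension only when it exceeds drift and the nuclei are intact.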